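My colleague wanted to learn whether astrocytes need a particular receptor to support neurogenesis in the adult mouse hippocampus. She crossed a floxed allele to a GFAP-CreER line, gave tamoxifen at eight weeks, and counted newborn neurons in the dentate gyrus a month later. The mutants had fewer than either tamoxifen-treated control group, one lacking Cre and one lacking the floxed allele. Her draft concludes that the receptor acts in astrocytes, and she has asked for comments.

The draft needs a count of which dentate cells undergo recombination. GFAP drivers are commonly called astrocytic, but they can also act in radial neural stem cells. Losing the receptor in those cells could reduce neurogenesis directly. Neither control group separates the two explanations.

Cross the line to a Cre-dependent nuclear reporter and use the same age and tamoxifen schedule. Examine the dentate gyrus soon after induction, before many labeled descendants accumulate. Identify astrocytes and stem cells without reference to the reporter, using position, radial morphology and markers such as S100β and Nestin.

For each population, divide reporter-positive cells by all cells of that population to obtain coverage. Then divide reporter-positive astrocytes by all reporter-positive cells to obtain specificity. Counts from the cortex or from another age cannot substitute.

If both populations are substantially labeled, the conclusion should say that the receptor is required in cells targeted by this line, including astrocytes and stem cells. Labeling only makes the stem cells candidates. An astrocyte claim would need the phenotype to persist with a driver shown to spare them.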